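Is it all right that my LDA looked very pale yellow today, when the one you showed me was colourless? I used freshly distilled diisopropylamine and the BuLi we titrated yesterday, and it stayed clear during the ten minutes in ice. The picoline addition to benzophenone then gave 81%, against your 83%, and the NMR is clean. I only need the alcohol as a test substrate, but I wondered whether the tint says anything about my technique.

Yes, that's perfectly all right. Freshly made LDA is normally anywhere from colourless to pale yellow, and the tint says nothing bad about your technique. Tiny amounts of coloured impurity are enough to cause it, and BuLi itself is often slightly yellow.

Your result is the best evidence that the base was good. The difference between 81% and 83% is well within ordinary variation in weighing and workup, and with a clean NMR, the alcohol is ready to use as your test substrate. Make the LDA the same way next time.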